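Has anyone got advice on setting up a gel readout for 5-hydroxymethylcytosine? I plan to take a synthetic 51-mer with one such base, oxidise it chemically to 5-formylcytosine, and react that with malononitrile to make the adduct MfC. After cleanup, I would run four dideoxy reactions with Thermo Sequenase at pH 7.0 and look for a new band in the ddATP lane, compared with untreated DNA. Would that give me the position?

Use 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP in every tube, and add two reactions, one with no terminator and one with 112.5 µM 3,7-dideaza-ddATP.

A new band in your ddATP lane need not mean that ddATP went in. MfC directs insertion of both A and G at this pH, and ordinary A insertion makes Thermo Sequenase pause. Untreated DNA lacks the adduct, so it cannot reveal that background. Tilting the pool towards G reduces the pausing, and treated DNA extended without terminator shows what is left.

The analogue lane supplies the identification. It picks out MfC at pH 7.0, whereas the standard lanes can suggest C through partial ddGTP termination.

Look at the terminator-free lane first. If its stall is intense, analyse that product by mass spectrometry. Finding inserted A would justify trying dATP:dGTP below 1:4, which may reduce it further; without that finding, leave the ratio alone. If the stall is modest, keep the recipe and assign your site where the analogue signal rises clearly above it.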